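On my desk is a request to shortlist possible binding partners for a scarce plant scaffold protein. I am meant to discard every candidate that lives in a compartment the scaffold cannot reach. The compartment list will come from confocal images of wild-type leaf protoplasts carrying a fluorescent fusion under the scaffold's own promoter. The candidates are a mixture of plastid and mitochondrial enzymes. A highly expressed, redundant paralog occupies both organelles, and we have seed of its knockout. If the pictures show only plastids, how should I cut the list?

A dark organelle in a wild-type image can be one that the protein is able to enter. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP is seen only in plastids until its abundant paralog BOLA4 is knocked out, when it is seen in mitochondria too. If my scaffold is similar, the proposed filter would throw away every mitochondrial candidate without good reason.

My priority is therefore a parallel transfection of the native-promoter fusion into wild type and the paralog knockout. I will also put a UBIQUITIN10-driven fusion into wild type, since strong expression is the other way to reveal mitochondrial BOLA1. The tagged paralog will be my positive control.

I will wait 24 hours, give the cells 3 minutes in 200 nM MitoTracker Orange and wash them twice. Dye-only cells will fix the background cutoff. With the exposure chosen for mitochondria and unchanged between genotypes, I will judge overlap in single sections and tally the fraction of positive cells.

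If the knockout gains a signal, I need to tie it to the paralog, using untagged add-back or an independent allele. I also need to measure the scaffold transcript in the knockout, in case the gene is induced to compensate.

What would that signal mean for binding partners? I would put the best odds on a little scaffold being in mitochondria all along, under my detection limit. The outside chance is that losing the paralog changes its destination, while overproduction pushes an excess into the wrong organelle. I would want to find it in purified wild-type mitochondria before treating them as a normal meeting place.

I will hold off cutting the list until all three conditions are imaged. If either extra test labels mitochondria, those enzymes stay, marked with the condition that justified keeping them. If neither does and the control works, I will put the plastid enzymes first.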